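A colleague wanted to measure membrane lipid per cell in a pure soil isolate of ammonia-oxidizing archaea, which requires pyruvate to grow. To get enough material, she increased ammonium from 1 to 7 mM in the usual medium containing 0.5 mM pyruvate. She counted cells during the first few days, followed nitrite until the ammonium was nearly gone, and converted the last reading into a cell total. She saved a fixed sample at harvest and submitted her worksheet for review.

The cell total needs checking before anything is divided by it. Ammonium went up sevenfold while the supply of peroxide scavenger stayed the same. Pyruvate is destroyed in that role, and once it runs low, these archaea may go on oxidizing ammonia without dividing. A smooth nitrite curve would conceal this, inflating the cell total and making lipid per cell look too small.

She should count the fixed sample and use density × harvested volume × recovery fraction as her denominator. A count well below the nitrite prediction would also warn that she may have extracted nongrowing cells.

For the repeat, the essential change is to provide one mole of pyruvate or more for every two of ammonium, which means at least 3.5 mM here. She should watch for bacterial contamination and plot counts against nitrite through to the end. If that plot flattens, she should top up pyruvate and see whether counts recover. The ratio comes from limited experience with *N. viennensis*, so this plot will also show whether it suits her isolate.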